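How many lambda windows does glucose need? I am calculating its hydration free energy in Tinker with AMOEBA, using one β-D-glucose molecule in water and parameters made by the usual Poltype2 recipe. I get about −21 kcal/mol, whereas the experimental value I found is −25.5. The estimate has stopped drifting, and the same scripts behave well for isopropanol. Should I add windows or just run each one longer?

Neither is likely to close that gap. About −21 is what you should expect when hydroxyl oxygen quadrupoles have been scaled to 0.7. That convention was designed for small alcohols, so keep it for isopropanol. On glucose it weakens hydrogen bonds at five sites, and the losses add up.

Compare your final multipoles with the unscaled ones. If they were multiplied by 0.7, divide every component of those oxygen quadrupoles by 0.7, without adding any scaling to the hydrogens. Rerun all legs in triplicate and compute ΔG = elec(vacuum) − elec(water) − vdW(water), where each term is a switching-off free energy. Use the replicate scatter as your error. With multipoles from grid-based distributed multipole analysis, β should move to around −26. Run α too, since experiment corresponds to 36% α and 64% β.

Treat −25.5 cautiously, because glucose's vapor pressure is hard to measure. As a second test, look for roughly 11 hydrogen bonds to water (under 3.5 Å, over 145°).

This advice covers solutions up to about 0.5 mol/kg. In concentrated ones, full quadrupoles slow diffusion that is already too slow.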